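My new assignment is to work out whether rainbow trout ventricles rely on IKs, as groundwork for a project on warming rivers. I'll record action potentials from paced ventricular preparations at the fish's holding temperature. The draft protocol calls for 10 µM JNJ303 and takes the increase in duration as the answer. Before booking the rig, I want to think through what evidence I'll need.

Zebrafish give me reason to be careful. There, 10 µM JNJ303 prolongs ventricular action potentials despite barely blocking the expressed Kv7.1/KCNE1 channel. An off-target action seems likeliest, without ruling out channels low in KCNE1. I need to check for that mismatch in trout.

My starting protocol is 30 minutes of 10 µM E4031 to suppress IKr, a new baseline, then 100 µM chromanol 293B on top. I'll record every 10 minutes for half an hour, including single-drug controls for both. I want to see whether E4031 enlarges chromanol's percentage prolongation at 80% repolarization, and whether the added time lies mainly between 25% and 80%. I'll also clamp expressed trout channels across 0.01 to 100 µM of each candidate IKs blocker.

Can I count on this working? I can't. The pattern comes from adult male zebrafish at 1 Hz and 28 °C, and even there the enlargement isn't statistically established. A flat response would leave trout IKs an open question.

I'll run it, and credit IKs only when enlargement, late delay and trout channel block coincide.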